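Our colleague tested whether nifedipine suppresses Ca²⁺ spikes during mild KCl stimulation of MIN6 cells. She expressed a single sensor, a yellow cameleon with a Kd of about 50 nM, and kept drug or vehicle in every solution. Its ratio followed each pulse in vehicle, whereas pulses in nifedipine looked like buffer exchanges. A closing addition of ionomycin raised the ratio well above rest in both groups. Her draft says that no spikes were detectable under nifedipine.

Keep the conclusion as written and finish the usual analysis. She should subtract background, normalize each yellow/cyan ratio to baseline, and display the KCl responses beside the buffer exchanges for both groups.

A flat trace under a drug deserves suspicion when the sensor binds Ca²⁺ too weakly to register small rises. That can happen with early RCaMPs, whose Kd is around 1 μM, and it calls for parallel imaging with a high-affinity indicator. Her sensor already has a Kd of about 50 nM, so modest rises above rest fall within its working range. Repeating the experiment with another such sensor would add little.

The remaining concern with tight binding is saturation before stimulation. Ionomycin raised her ratio well above its resting value, which shows that the sensor had room to respond. That response alone would not prove sensitivity to small spikes, but the sensor's affinity addresses that point. The vehicle traces also confirm that stimulation worked. She should retain the word "detectable" and name the sensor in the legend.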